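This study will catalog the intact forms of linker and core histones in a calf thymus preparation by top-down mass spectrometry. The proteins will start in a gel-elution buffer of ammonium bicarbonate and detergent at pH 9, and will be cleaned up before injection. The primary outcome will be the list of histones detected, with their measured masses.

Samples will be precipitated with about 25% trichloroacetic acid (TCA) for 30 minutes on ice, pelleted, rinsed twice with cold acetone and air-dried. Precipitating with acetone itself from this buffer leaves H1 undetectable and creates +98 Da satellites, which would corrupt the catalog, though these effects have had little testing. TCA retains H1 but overrepresents it, so histone ratios will not be reported as starting composition. Unless a sample split between both methods shows by gel and intact mass that acetone keeps H1 without satellites, TCA will be used throughout.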